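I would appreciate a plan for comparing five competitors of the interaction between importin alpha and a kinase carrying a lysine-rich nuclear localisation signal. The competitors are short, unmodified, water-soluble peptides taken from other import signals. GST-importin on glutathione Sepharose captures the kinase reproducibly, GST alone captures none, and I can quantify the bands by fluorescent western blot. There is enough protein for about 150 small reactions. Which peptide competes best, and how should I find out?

Run a concentration series of each peptide in your existing pull-down, with identical amounts of bait and kinase in every tube. Matched dose curves will tell you much more than one lane per competitor.

Resin becomes a particular concern with divalent, photoswitch-linked molecular tweezers, which can adsorb to glutathione Sepharose and appear inactive. Those are better compared by anisotropy in solution. Your competitors are plain soluble peptides, without tweezer heads or aromatic linkers, so that concern gives you no reason to replace a working assay.

1. Load one batch of beads with GST-importin and divide it evenly. Use the smallest amount that gives a dependable kinase band, because excess bait soaks up competitor.

2. Prepare seven fourfold dilutions of each peptide, starting around 100 µM. Keep buffer and pH the same throughout.

3. Mix each dilution with a fixed amount of kinase, add it to the beads, and rotate for an hour in the cold. Check once that a longer incubation gives the same answer.

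4. Include the usual tubes without competitor and with GST alone, and save an input sample.

5. Wash three times, quickly and consistently, then elute in sample buffer. Blot for both kinase and bait, staying within the linear detection range.

6. Subtract background, divide kinase by bait, and express each value as a fraction of the uncompeted control on the same blot.

7. Fit y = 1/(1 + (c/IC50)^h), where c is peptide concentration and h is the slope factor. Perform the whole series three times, which fits within your protein supply.

Choose the peptide with the lowest reproducible IC50. Call candidates tied if their uncertainty prevents separation, and give only a lower bound for any that never halves the signal. These numbers depend on your bait and kinase concentrations, so report those alongside the ranking.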